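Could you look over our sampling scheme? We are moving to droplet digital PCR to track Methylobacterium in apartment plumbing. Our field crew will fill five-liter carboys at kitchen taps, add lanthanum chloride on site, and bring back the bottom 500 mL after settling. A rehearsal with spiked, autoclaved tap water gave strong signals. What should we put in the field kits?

Lanthanum can collect bacteria well from autoclaved tap water yet fail entirely in fresh tap water, and digital PCR cannot count cells you have discarded.

Pack 8.4 g of sodium bicarbonate per carboy. Dissolve it first, giving 20 mM, and then add 10 mL of 100 mM lanthanum chloride, giving 0.2 mM. Skip pH adjustment, since values between 7 and 9 do not fix capture.

The benefit varies by species and is unverified at five liters. Spike non-autoclaved carboys with Methylobacterium and assay both phases. Aim for over 60% of total copies in the retained tenth, because about 10% means failure.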